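Hydrophobic CdSe/ZnS quantum dots in octadecene crude stay on a column of silanized nonporous glass beads when loaded with methanol or acetonitrile, which leave the oil as a separate phase. Don't assume that precipitating them, as for centrifugation, will make them stick. On visual evidence alone, ethanol forms agglomerates that don't adhere to flat slides, and leaves less oil on loose beads. Whether ethanol loading works in a packed bed isn't established.

Capture may come from dot-bearing oil wetting the beads, although the bed and frits might also trap material physically. Ethanol is useful afterwards: it mixes better with oil and ligands, so as a second wash it extracts more per volume.

First mix a little crude with your beads and loading solvent. Look for coated beads rather than loose droplets or flocs, but let a small column decide. Perfluorinated beads are poorly wetted by octadecene, yet retain the dots and give somewhat better impurity removal. This procedure works:

1. Pack octadecyl-silanized beads of 70–110 μm. They visibly hold more oil than 250–500 μm beads, though size doesn't detectably affect removal. Crude doesn't wet untreated beads under methanol.
2. Find the elution volume, VE, that clears 99.5% of a dye pulse.
3. Condition and load with methanol. Workable settings are 2 mL of crude per 24 mL column and 10 mL/min.
4. Wash with 2 VE of methanol. This removes more than 1 VE, at the cost of solvent, and more than acetonitrile.
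5. Wash with 0.5 VE of ethanol. Neither this order nor so short a wash is known to be essential.
6. Elute with hexane, collecting by fluorescence.

Compare dots in feed, waste and product using dilution-corrected first-exciton absorbance times volume. If dots escape during loading, check wetting and first try less crude. If they escape in ethanol, first try a shorter wash. Measure removal as dried waste mass over crude mass.

Expect to recover about 80% of the dots and remove about 80% of the crude's mass, with fluorescence largely preserved. A ten-minute cycle matches one precipitation and redispersion, using similar amounts of solvent.

This holds for one formulation, containing 19% oleylamine by volume. Don't count on it for other particles, oleylamine-free crudes or larger single injections without checking.

If a small methanol-loaded column retains your dots, load with methanol and use ethanol for the later wash. Otherwise, try another solvent or coating, or keep centrifuging.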